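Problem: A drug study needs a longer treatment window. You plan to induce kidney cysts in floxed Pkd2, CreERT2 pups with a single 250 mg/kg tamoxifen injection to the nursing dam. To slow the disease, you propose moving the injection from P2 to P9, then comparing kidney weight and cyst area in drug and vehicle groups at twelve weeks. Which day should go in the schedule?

Moving to P9 risks leaving almost no knockout to treat. On this regimen, measured renal deletion of Pkd1 is about 20–30% at P1–P2, below 10% at P3–P5 and near 1% at P8–P10. Pkd2 could differ, so check it before enrolling animals.

1. Inject separate litters at P2, P9 and any other candidate day. Harvest about three pups per group, from different litters, at one age, alongside uninduced controls.

2. Measure Pkd2 itself in Cre-positive flox/+ kidneys by droplet digital PCR. Divide copies inside the floxed region by copies outside to get R. Percent deletion is 200 × (1 − R/R0), where R0 comes from wild type.

3. Verify every group with a calibrated recombined-junction assay, because excised circles can last for months and register as undeleted.

4. At P9, prepare for 1% or less. Accumulate at least 100 junction positives, and set the detection limit from undeleted controls.

If P9 deletion is inadequate, schedule P1 or P2 and titrate the dose there. For Pkd1 at P1, the steep range is 75–100 mg/kg, so begin your Pkd2 titration around those doses and remeasure.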